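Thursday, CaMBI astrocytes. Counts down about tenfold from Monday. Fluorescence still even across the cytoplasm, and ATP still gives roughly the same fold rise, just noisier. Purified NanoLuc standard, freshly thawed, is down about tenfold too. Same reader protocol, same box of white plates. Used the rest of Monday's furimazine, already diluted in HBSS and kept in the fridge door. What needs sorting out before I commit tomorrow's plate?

Monday's diluted furimazine has almost certainly degraded. The NanoLuc standard fell equally and the ATP response is intact, so my cells look fine.

1. Today, I'll test the standard with freshly diluted stock, alongside any dregs of the old mix. If fresh substrate restores Monday's counts, tomorrow's plate can go ahead.
2. If it stays low, I'll try an unopened vial. If that fails too, I'll check the reader's actual gain, filter and read height, or try another reader, before using any cells.
3. Tomorrow, I'll dilute only what I need just before reading, since furimazine oxidizes in aqueous buffer even when cold. The stock stays tightly capped and dark at −20 °C.

I'll also read one standard well before adding substrate to each plate.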